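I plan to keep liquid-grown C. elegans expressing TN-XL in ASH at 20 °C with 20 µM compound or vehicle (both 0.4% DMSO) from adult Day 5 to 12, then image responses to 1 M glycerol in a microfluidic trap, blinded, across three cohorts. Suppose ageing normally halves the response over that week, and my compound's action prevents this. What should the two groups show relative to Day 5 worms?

TN-XL reports calcium through a change in the ratio of yellow to cyan emission, so the response to glycerol reflects stimulus access, sensory transduction and calcium handling in ASH. Taking the ratio largely cancels differences in sensor abundance. The question is whether anything else in these worms could imitate or hide a twofold difference.

One candidate is the week in DMSO, which can affect membranes and worm physiology. However, 0.4% is a commonly tolerated concentration, and both groups receive it. To erase the contrast, it would have to prevent most of the ageing decline itself or suppress responses so severely that neither group could be measured. Neither is likely at this dose. A small solvent effect could shift both groups relative to Day 5, but would leave their separation intact.

Another candidate is background fluorescence, which increases with age and can dilute a ratio change. A compound that merely reduced age pigment might then appear protective. Most of that pigment lies in the intestine, however, away from the ASH cell body in the head. To account for a halving, background left after local subtraction would need to be roughly comparable to the sensor signal, which is unlikely for a clearly visible neuron. Any steady fluorescence from the compound would tend to dampen the response and would not create a transient timed to glycerol. If the compound offered no protection, both Day 12 groups should therefore fall to about half the Day 5 response.

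Under the stated supposition, Day 12 vehicle worms should show a glycerol-evoked ratio change of roughly 50% of the Day 5 value, while treated worms should remain near 100%, about twice their age-matched controls. That pattern would support preservation of the ASH response over the week of treatment.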